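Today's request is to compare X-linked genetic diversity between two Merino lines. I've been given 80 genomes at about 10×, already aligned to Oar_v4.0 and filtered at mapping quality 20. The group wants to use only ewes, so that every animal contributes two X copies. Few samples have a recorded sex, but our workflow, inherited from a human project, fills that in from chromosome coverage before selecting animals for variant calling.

My diversity estimates depend on that selection step. Ewes on this assembly have X-to-autosome coverage near 0.74, with rams near 0.42, so a human threshold of 0.80 would silently discard most of the animals I need.

I'll average each sheep's 26 length-normalised X-to-autosome ratios, plot the means, and put my cutoffs between the two clusters. To start, a lower 95% confidence bound above 0.65 means ewe, and an upper bound below 0.50 means ram. Those values aren't independently validated, so I'll check the recorded sexes before calling variants.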